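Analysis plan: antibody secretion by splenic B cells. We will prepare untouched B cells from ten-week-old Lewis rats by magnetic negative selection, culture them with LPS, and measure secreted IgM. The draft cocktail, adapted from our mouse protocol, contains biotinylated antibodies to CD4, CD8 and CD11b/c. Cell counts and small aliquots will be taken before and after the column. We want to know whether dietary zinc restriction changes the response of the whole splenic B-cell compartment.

The cocktail will be changed to omit anti-CD4. In rats, unlike mice, most marginal zone (MZ) B cells carry surface CD4, and nearly half carry about as much as CD4 T cells. The draft cocktail could leave half or more of them on the column while follicular B cells pass through. Because MZ cells are plentiful in rats and respond strongly to LPS, this could distort our main outcome.

1. We will remove T cells with anti-CD3 and myeloid cells with anti-CD11b/c. If further cleanup is needed, we will sort on a positive B-cell marker.

2. In the analytical aliquots, MZ cells will be defined as CD45RA-positive and HIS57-bright, and follicular cells as IgD-high B cells with lower IgM. High CD1d will not suffice, since macrophages and dendritic cells are equally bright.

3. Before any separation, each cocktail antibody will be tested on whole splenocytes, with the two subsets gated separately. Any antibody that stains either subset will be dropped.

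4. For each subset and animal, we will calculate recovery as absolute output count divided by absolute input count. Each count is the number of live cells multiplied by the subset's fraction of live cells.

5. MZ recovery well below follicular recovery will be treated as selective loss and resolved before diets are compared. Overall purity cannot serve as the acceptance test, because a preparation lacking MZ cells can still consist almost entirely of B cells.

The expected loss is inferred from staining and has not been measured directly, so we will also stain our own input cells for CD4. If the B-cell signal looks doubtful, we will use both OX-35 and OX-38 in separate tubes, exclude CD11b/c-positive and OX-62-positive events, and check that it persists when MZ cells are instead defined as IgM-high and IgD-low.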